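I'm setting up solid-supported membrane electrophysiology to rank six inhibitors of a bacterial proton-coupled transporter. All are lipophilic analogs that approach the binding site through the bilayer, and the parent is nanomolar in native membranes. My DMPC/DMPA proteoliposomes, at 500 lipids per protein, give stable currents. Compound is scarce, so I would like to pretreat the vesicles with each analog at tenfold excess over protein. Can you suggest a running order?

Run the parent alone first, in two lipid mixtures. Your present design could make all six look inactive, because DMPC/DMPA can support transport while raising the dose needed by something like thirtyfold over native-like lipids. The compounds may simply penetrate it poorly. That explanation is tentative, and the size of the shift is not established across transporters.

Prepare POPE/POPG (4:1) vesicles alongside your usual ones, keeping 500 lipids per protein. Treat aliquots of each with the parent, from equimolar to at least 300-fold excess, for one hour at room temperature. Keep compound exposure consistent during solution exchange, and scale currents to solvent-treated vesicles of the same composition.

For each dose, divide moles of inhibitor by moles of inhibitor plus lipid to get the maximum membrane loading. Your top pretreatment gives 300/800, or about 38%, so a smaller current there could reflect membrane damage.

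Pick the mixture with healthy control currents and clear inhibition at a low dose. Then record new baselines and rank the analogs in it, near a dose at which the parent partly inhibits.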